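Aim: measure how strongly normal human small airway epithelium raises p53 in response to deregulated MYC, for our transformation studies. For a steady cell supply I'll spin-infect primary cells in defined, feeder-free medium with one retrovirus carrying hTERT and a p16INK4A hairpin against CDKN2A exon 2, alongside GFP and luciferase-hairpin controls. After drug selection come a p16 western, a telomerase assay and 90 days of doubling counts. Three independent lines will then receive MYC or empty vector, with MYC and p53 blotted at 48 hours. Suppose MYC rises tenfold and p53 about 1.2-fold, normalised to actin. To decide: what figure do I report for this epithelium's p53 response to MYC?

The difficulty lies in where your hairpin binds. CDKN2A exon 2 is shared by the p16INK4A and p14ARF transcripts. They are translated in different reading frames, but RNA interference destroys the message regardless of frame, so you should expect to lose both. ARF is a principal link between deregulated MYC and p53: MYC induces it, it inhibits MDM2, and p53 accumulates.

MYC can also raise p53 through replication stress and DNA damage signalling, so some response may survive. However, a hairpin effective enough to deplete p16 will probably remove much of the ARF contribution, and a nearly flat p53 blot is just what that would produce. Your p16 western, telomerase assay and growth curves would not reveal this, and all three lines would share the defect.

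You therefore have no figure to report for normal epithelium. The 1.2-fold rise describes hTERT-immortalised cells with p16 and presumably ARF knocked down, and probably underestimates the normal response by an amount you cannot calculate. Measure it in early-passage primary cells given MYC or empty vector. For a steady supply, rebuild with a hairpin against p16-specific exon 1α, confirm that ARF is preserved, and compare those lines with the primary cells, using nutlin-3 to check that p53 can accumulate.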